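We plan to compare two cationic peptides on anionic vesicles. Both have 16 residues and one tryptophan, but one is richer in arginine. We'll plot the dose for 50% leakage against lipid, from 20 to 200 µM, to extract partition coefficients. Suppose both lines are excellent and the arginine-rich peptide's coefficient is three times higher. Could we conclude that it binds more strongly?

You would be ranking affinity by performance. Performance depends on getting to a target and on what happens afterward, so a difference assigned to the first stage may belong partly to the second. Good linearity shows only that the equation describes the effective doses.

Your peptides could differ in how they insert, cross the bilayer or open defects. Such processes may be why a leakage-derived coefficient can run as much as eightfold above one from tryptophan emission. We know this from just one system, and have no assurance that two peptides would be off equally. Your threefold difference could therefore appear with equal binding, and you would credit arginine with an affinity it doesn't confer.

You could conclude only that the apparent coefficients differ. To compare binding, measure how much of each peptide stays free. Set up dye-free samples matching your leakage incubations, excite at 280 nm, and subtract vesicle-only spectra. For each peptide, fit a known solution in buffer with a log-normal band. Hold its position and width fixed in the samples while a second, blue-shifted band adjusts. The free band's relative amplitude gives the free concentration, F, and the coefficient is bound peptide per lipid times the water concentration, divided by F. Compare the pair at several matched peptide and lipid concentrations, since coefficients can pass through peaks or dips along either axis and the ranking might change.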